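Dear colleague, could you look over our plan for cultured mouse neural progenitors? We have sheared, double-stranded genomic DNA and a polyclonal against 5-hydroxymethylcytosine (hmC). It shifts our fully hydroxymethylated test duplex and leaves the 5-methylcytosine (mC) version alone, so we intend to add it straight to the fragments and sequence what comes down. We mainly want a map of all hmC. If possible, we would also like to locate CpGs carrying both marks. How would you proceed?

Denature the DNA before immunoprecipitation for your overall map, and use a separate capture for CpGs carrying both marks. On duplexes, an antibody can bind hmC/mC and hmC/hmC yet barely recognize hmC/C, even at high concentration. Your native map would then probably undercount hmC/C. Neither of your probes tests this, because mC can promote hmC recognition while being poorly bound alone. The evidence is confined to one polyclonal and short synthetic DNA, and the mechanism is unknown, so check your lot.

1. Make five single-CpG duplexes differing only in their cytosines: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Use excess unlabelled strand so that free labelled strand cannot produce a misleading shift.
2. Add a single-stranded hmC positive control. Some antibodies, including monoclonals, bind single strands but fail on duplexes.
3. Begin with roughly 0.75 nM probe, antibody at 1:100 and 1:200, and a few micromolar nonspecific competitor duplex. Leave overnight at 4°C and separate on a cold native gel.
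4. Extend the antibody titration and plot shifted/(shifted + free). The decisive comparison is hmC/mC against hmC/C. A gap between them, with negligible mC/mC binding, means the partner strand affects recognition.
5. For the overall map, immunoprecipitate fully denatured fragments alongside an IgG control. Separating the strands removes this bias, at the cost of pairing information.
6. For hmC/mC, capture a native aliquot with the engineered MECP2 methyl-CpG-binding domain carrying K109T, V122A and S134N. Your antibody cannot isolate that pairing, since it binds hmC/hmC. The domain favours hmC/mC roughly 10-fold over mC/mC, 50-fold over hmC/hmC, and more than 100-fold over hmC/C and mC/C.
7. Because abundant mC/mC can still come down, run a parallel capture on DNA treated with T4 β-glucosyltransferase, which blocks binding to hmC/mC. Genuine peaks should fade. Regard those that remain as possible background.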